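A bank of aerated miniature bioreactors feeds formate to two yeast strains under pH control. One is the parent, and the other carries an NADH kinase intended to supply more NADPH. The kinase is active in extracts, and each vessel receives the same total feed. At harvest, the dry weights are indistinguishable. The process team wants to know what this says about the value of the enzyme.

Let the parent's final biomass be P. Extra NADPH multiplies it by a benefit b. It may also raise reactive oxygen species (ROS), especially while formate inhibits respiration, leaving only a fraction d of that biomass. The engineered strain therefore reaches Pbd. Equal harvests show only that bd is about one, which fits either no benefit or a canceled benefit.

To separate these, add an antioxidant that has a general effect g on both strains and changes d to d′. The treated parent reaches Pg, and the treated engineered strain reaches Pgbd′. Then:

I = (treated engineered / treated parent) / (untreated engineered / untreated parent) = d′/d.

General stress relief cancels. Masking requires I > 1 and also bd′ > 1, meaning that the protected engineered strain outgrows the protected parent.

Run all four conditions with at least three independent clones, using 10 mg/L butylated hydroxytoluene or matched solvent. Estimate the confidence interval on log I.

This model has narrow experimental support, and laboratories disagree on whether added NADPH raises ROS. Check with dichlorofluorescin diacetate that your construct raises ROS and that treatment lowers it.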